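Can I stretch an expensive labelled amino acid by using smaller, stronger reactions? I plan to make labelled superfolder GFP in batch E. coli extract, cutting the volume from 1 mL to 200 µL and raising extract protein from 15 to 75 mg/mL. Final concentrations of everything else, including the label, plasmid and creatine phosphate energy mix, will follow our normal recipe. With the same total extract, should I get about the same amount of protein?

Best answer: Look at what each milligram of extract receives. It gets a fifth of its former share of every other ingredient, and a recipe balanced at one ratio can't be trusted at another.

In these reactions the shift is known to hurt. Ordinary nucleoside triphosphate (NTP) levels suit dilute extract, and at your concentration the yield per millilitre can fall severalfold. The explanation is still open, though nucleotide consumption may be part of it. With the label concentration unchanged, that means less protein for each milligram of label, and the smaller volume cuts your total protein a further fivefold.

The NTP optimum goes up as extract does, and doubling or tripling the dose can win back much of the yield per millilitre, even though that can suppress a normal reaction. Using unlabelled amino acids, try 1×, 2× and 3× at both extract levels, where 1× is 1 mM each of ATP and GTP with 0.67 mM each of CTP and UTP. Then readjust magnesium. Don't count on beating the normal yield per millilitre, so commit your label to the concentrated format only if this pilot, at its best NTP level, shows a saving.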